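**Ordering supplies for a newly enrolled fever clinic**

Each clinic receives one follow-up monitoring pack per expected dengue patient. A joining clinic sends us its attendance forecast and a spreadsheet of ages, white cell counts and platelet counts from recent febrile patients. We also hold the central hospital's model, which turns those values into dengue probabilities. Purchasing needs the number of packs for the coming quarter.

1. Obtain representative, recent laboratory diagnoses, or test about 400 consecutive febrile patients whatever their scores. This measures the dengue fraction within about five percentage points.
2. Do not substitute a spreadsheet estimate. Expectation-maximisation and confusion-matrix inversion can amplify small differences between clinics into large prevalence errors, while averaged predictions lean towards the central hospital's rate.
3. Multiply the confirmed fraction and its confidence limits by forecast attendance, because the order inherits that fraction's uncertainty.
4. Keep earlier orders provisional, and retest each season, since prevalence moves.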